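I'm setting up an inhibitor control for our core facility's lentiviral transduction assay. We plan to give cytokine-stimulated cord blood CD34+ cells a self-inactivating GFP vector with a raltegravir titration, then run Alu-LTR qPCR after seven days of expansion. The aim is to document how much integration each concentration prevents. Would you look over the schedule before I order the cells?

Please add a day 3 harvest. Your schedule assumes that every culture retains the same share of its copies during expansion, and that fails in activated primary T cells carrying a single-round HIV reporter. There, untreated copies decline sharply by day 7, whereas they persist with the LEDGIN CX014442 above its IC50, flattening the dose-response. With raltegravir they decline at most doses but are fairly stable at a high one. Whether your progenitors and vector do this needs checking.

Collect replicate cultures on days 3 and 7 for nested Alu-LTR qPCR. Estimate background with untransduced cells and reactions that omit Alu primers, subtract it, and normalize to CCR5. Plot both curves, using day 3 as a working estimate, though it has not been shown to be more accurate.

Next, calculate day 7 copies divided by day 3 copies for vehicle and every concentration, right up to the top. If signals approach background, the comparison is inconclusive. If the ratios are alike and signals are clear, keep your seven-day protocol. If they vary with dose, adopt day 3 for documenting inhibition.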